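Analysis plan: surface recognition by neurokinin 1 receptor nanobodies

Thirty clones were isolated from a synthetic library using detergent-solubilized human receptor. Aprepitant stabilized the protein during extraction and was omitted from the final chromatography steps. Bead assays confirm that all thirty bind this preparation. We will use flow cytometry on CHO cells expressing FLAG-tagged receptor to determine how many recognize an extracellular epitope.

The usual first pass would stain untreated cells and count the negatives as intracellular. That could undercount surface binders, because some nanobodies need an occupied pocket on cells despite selection against nominally empty protein. Aprepitant is the likeliest partner here.

Our primary comparison will therefore be vehicle versus aprepitant for every clone, with no analog substituted. Substance P and two dissimilar antagonists will complete the panel.

Cells will receive 10 µM ligand for 30 minutes at 4°C, followed by an hour with 250 nM nanobody. From nanobody addition through acquisition, ligand will remain at 5 µM or 100 times its Kd, whichever is higher.

We will divide fluorescence in the FLAG-positive gate by that of receptor-negative cells given the same ligand. A ratio of at least five in any condition will count as a hit. Hits will be classed as ligand-independent, ligand-blocked, or ligand-dependent, with dependence confirmed by paired titrations. Remaining clones will be reported as unassigned and examined in permeabilized cells.

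We assume no rescue rate, since prior evidence is narrow and our selection did not favor extracellular epitopes.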